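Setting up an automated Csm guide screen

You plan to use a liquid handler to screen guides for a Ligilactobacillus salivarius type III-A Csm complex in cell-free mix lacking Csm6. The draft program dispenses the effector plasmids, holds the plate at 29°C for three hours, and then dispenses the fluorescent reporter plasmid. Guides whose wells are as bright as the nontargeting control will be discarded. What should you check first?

Check the hold step. Pre-expressing this complex without Csm6 can erase repression, so the program could discard working guides. The cause is unknown, and the evidence is too narrow to assume the effect in every extract. Dispense all plasmids together, and include guides against early transcript sites whose flanks cannot pair with the crRNA tag. Before accepting a negative screen, run your best candidate and a nontargeting guide with and without the hold, in triplicate, using one lot of mix. Compare raw signals and blank-subtracted ratios. If both schedules fail, try more guides and measure RNA cleavage directly.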